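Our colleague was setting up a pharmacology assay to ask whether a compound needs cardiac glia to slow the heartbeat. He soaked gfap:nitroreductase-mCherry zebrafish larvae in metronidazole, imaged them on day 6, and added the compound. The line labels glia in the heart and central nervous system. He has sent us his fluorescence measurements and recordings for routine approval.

The bath also exposes central glia, so an altered response could reflect brain damage. He should inject metronidazole or vehicle into the caudal vein during days 3 to 5, using the lowest effective dose. Neither dilution nor brain permeability rules this out, since the heart receives the bolus first and nervous tissue may get too little. On day 6, he should calculate 1 − treated mean / vehicle mean for background-subtracted cardiac and retinal mCherry, reducing the dose if both fall. Evidence for sparing is limited, so he should also inspect the brain.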